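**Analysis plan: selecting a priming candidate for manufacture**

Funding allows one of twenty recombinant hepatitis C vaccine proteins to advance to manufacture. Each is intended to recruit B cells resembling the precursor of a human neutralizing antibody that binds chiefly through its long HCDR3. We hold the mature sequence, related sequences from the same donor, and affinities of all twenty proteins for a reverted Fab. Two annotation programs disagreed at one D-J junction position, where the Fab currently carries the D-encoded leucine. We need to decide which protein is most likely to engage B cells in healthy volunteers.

The ranking depends on whether the Fab represents those volunteers' precursors. Annotation addresses one donor's recombination event, whereas trimming, nucleotide addition and the J contribution may make another residue commonest across people. We will therefore settle this position from population data before ranking.

1. We will obtain deep heavy-chain repertoires from several unexposed donors. Long-HCDR3 precursors can be rarer than one per million sequences, so we will seek tens of millions of sequences per donor.
2. We will confirm that all clearly templated D and J residues are reverted.
3. We will write an amino acid pattern from the D motif through the J-encoded end of HCDR3, preserving spacing and anchoring the end. The disputed position will be a wildcard. Mutated D positions will accept either the germline or the mature residue.
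4. We will search long HCDR3s with the V-D junction unconstrained, starting at the antibody's own length and widening the range if matches are few.
5. We will count each clonotype once per donor, so that expanded clones cannot dominate. For each of the twenty amino acids, frequency will equal its count at the wildcard divided by all matches.
6. We will adopt the most frequent residue, even if it is neither leucine nor the mature residue, and even if it weakens binding to every candidate. This is the deciding rule.
7. We will verify that the winner recurs in independent clonotypes and donors and survives omitting each donor in turn. Sparse or nearly tied counts will be reported as uncertain.
8. If the residue changes, we will remake the Fab and remeasure all twenty affinities before ranking.

The evidence for this rule is thin, and it has not been shown to improve priming in humans. Our Fab will also represent only one junction and may retain mature residues elsewhere. We will therefore test the leading proteins against diverse repertoire-derived junctions before committing to manufacture.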